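An instrument adds together everything it responds to, whatever name we give its output. Take the sodium channel Nav1.9. Certain partner proteins produce a brief resurgent current, but a slower current flows even without them, probably from channels reopening. Take the maximum over the whole recording and you can report resurgence where none exists. You need an early measurement window.

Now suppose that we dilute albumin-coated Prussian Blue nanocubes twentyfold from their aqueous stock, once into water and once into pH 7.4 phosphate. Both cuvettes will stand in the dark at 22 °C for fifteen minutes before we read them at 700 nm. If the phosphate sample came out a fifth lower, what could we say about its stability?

We have one number spanning everything that happened, so naming it after one process risks inflating that process. Fading corresponds to our total current, and decomposition to resurgence. We might declare the particles badly unstable when almost all are intact.

This time, though, the intruder is the fast component, so the early measurement becomes our baseline. At pH 7.4 the peak slides from about 706 to 685 nm and drops some 20% within seconds. Acid brings it back. Our supposed result would therefore be no evidence of decomposition. To measure that, blank with phosphate, mix the particles into the same buffer, and read within a minute. Call that 100%, hold wavelength and pH steady, and follow the decline over hours.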